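Dear student,

A biochemist would naturally assume that a mutant which still captures its partner has kept its contacts. But a fragment of the protein Alix holds Gag at two sites, and either can conceal damage to the other. A test of the whole can miss the failure of a part.

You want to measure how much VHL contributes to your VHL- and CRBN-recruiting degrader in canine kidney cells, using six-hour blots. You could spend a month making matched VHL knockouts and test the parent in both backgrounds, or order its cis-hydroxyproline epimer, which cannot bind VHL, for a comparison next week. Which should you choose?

Your blot also pools two routes, so one can cover for the other. CRBN is the contact that holds, and you could end up dismissing VHL.

The epimer adds a problem that Alix doesn't illustrate. It can rival or beat the parent even when VHL matters greatly, probably through higher intracellular exposure. In dog cells that is only a suspicion, but blots alone wouldn't expose it.

Make the knockouts, and compare the unchanged parent's potency and rate with those in wild type. If you also buy the epimer, measure CRBN engagement by both compounds in live and lysed cells. Similar lysate binding with better live-cell engagement would suggest that the epimer has a head start.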